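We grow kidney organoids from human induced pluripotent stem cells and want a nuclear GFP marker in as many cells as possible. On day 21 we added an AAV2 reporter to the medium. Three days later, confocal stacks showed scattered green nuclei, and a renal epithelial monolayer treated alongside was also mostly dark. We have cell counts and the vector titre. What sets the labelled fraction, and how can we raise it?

A cell turns green only if vector reaches it, delivers a genome and expresses it in time. In a simple model, the labelled fraction is 1 − exp(−D × a × p), where D is vector genomes (vg) per cell, a is accessibility and p is the chance of successful delivery and expression.

Smaller organoids would raise a. But your monolayer is already exposed and still dark, which points to p. The capsid strongly affects p: in human renal monolayers, expect AAV6 to label nearly all cells, AAV2 roughly a tenth and AAV9 a few percent under the conditions below. So change the capsid first.

1. Obtain the same cassette in AAV6 and AAV2.
2. Count dissociated sibling organoids and a spare monolayer well. Add vector in mL equal to cells × 100,000 ÷ titre in vg/mL.
3. Keep organoids intact, one per low-adhesion well.
4. At 72 hours, image, dissociate and count positive live single cells against an untransduced control.

Expect widespread organoid fluorescence with AAV6, but section the cores, because evidence for organoid coverage is limited and rests on imaging.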